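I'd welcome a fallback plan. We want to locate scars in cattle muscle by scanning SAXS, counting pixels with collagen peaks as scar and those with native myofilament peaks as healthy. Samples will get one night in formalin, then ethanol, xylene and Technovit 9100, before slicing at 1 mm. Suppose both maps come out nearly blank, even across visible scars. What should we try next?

Many would blame prolonged formalin storage, but a single night rules that out.

Notice instead that you define both tissues by their untreated signatures and then search for those in treated samples. The chemistry that immobilises a specimen can also reorganise it. Isolated nerve terminals, for example, clump in formaldehyde, probably through continued crosslinking, so that their measured size partly reflects the preparation.

In your protocol the suspect is embedding, since collagen peaks survive formalin, ethanol and xylene. Blank maps would understate both tissues, and might persuade you that the scars lack collagen or the muscle is diseased.

The two blanks would need different responses. In Technovit 9100, the muscle (1,0) and (1,1) peaks survive at roughly 1.4 times their native q, outside your windows, whereas the collagen peaks can be lost altogether. Mechanical toughness is no guide here. The mechanism is unknown, and the sparse evidence doesn't cover scars specifically.

First reanalyse the scans. Start at 0.25 and 0.43 nm⁻¹, refine on summed equatorial sectors, and fit two Gaussians plus background per pixel with wide position and width bounds. That should restore the muscle map.

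Then sum meridional profiles over a visible scar and look for orders of a 64–67 nm period. If there are none, stop classifying those blocks by collagen peaks. Scan an unprocessed piece and one taken just before embedding to locate the loss, and map your scars in tissue treated with formalin alone.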